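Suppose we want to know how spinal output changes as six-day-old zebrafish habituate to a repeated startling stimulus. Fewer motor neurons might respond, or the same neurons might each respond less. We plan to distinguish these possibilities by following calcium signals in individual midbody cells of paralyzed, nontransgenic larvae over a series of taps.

Six-day midbody motor neurons take up AM ester dye with the muscle still in place. Detecting dropouts requires broad, mostly motor labeling, since only loaded cells give signals. Skinning alone supplies it: judged with Rhod-2 as a substitute for the recording dye, roughly 85% load, and about 5% of dyed cells are off target. It follows that dissecting out nerves adds intricate work to meet a requirement already met. We will therefore anesthetize, skin both flanks, give an hour in 50 µg/mL Calcium Green-1 AM, and wash away dye and anesthetic before tapping.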